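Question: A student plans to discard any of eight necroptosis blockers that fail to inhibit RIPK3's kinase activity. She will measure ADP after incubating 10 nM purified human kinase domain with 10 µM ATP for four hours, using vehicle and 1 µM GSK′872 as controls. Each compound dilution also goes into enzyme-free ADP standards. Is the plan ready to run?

Model answer: Compounds can disturb the detection reagents, but the enzyme-free standards would expose that. The broader issue is that candidates will be rejected for giving no response. This loses real positives if responding requires a second property besides the one sought. Cellular thermal shift assays, for example, require added heat stability, and GSK′872, for reasons unknown, gives endogenous RIPK3 none that is detectable. Inhibitors can therefore look inactive there.

This plan imposes no such second requirement. The student is asking about catalysis and measuring its product, using purified enzyme that GSK′872 does inhibit. She should run it as written, take the GSK′872 wells as complete inhibition, and discard compounds that leave activity at the vehicle level.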